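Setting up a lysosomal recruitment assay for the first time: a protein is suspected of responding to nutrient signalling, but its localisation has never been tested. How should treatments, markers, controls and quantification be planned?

I'd start with fixed-cell confocal imaging of fed, starved and refed cells, measuring how enriched your protein is on LAMP1-positive structures. Use a flat line such as U2OS at about 60% confluence. Give fed cells fresh medium, starve others of amino acids for one hour, and refeed a third set for 15 minutes, with dialysed serum throughout. Add 250 nM Torin1 for one hour in full medium, alongside DMSO, to test for mTORC1 involvement. Starvation releases mTORC1 from lysosomes, whereas Torin1 traps it there, where it may exclude other proteins, so the two treatments could move your protein in opposite directions. If nothing moves, try a time course out to four hours, then glucose or serum withdrawal.

Detect the endogenous protein if you have an antibody that passes a knockout or knockdown test. Otherwise use a knock-in tag or low stable expression, trying both termini, since overexpression can hide recruitment. Fix in 4% formaldehyde for 15 minutes and permeabilise with 0.1% saponin, keeping it in the antibody buffers. Avoid LysoTracker as your reference because its signal depends on pH.

Stain parallel wells for mTOR as a positive control: it should leave lysosomes on starvation, return on refeeding and stay punctate with Torin1. Confirm the treatments with a phospho-S6K blot, and include single-colour and secondary-only controls.

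Acquire unsaturated images at fixed settings, choosing fields in the LAMP1 channel. On single planes, subtract background, segment lysosomes, and divide your protein's mean intensity inside that mask by its intensity in nearby cytoplasm. This copes better than whole-cell Pearson with the lysosome clustering that starvation causes. Measure 30 to 50 cells per condition in at least three independent experiments, and run statistics on the experiment means.

A shift that reverses on refeeding is persuasive, and is best confirmed by lysosome immunoprecipitation and blotting. If cytosolic haze hides the puncta, try a brief digitonin extraction before fixing, or image live if binding seems transient. Fix straight from the treatment medium, because lingering PBS washes begin to starve your fed controls.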